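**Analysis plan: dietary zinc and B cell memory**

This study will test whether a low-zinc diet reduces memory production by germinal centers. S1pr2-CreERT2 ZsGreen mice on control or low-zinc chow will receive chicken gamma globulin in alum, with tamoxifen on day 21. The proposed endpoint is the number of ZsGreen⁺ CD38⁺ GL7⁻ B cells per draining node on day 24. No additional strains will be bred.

Even late tamoxifen labels activated B cells, and up to about half of labeled memory may be little-divided cells of uncertain origin. Because laboratories' findings disagree, we will check each diet group.

We will retain the endpoint if labeled memory is mostly switched or CD80⁺ PD-L2⁺ and labeled activated cells are rare, or, failing that, if labeled IgD⁺ memory is widely and substantially mutated.

Otherwise, lacking a division reporter, we will first try counting labeled IgM⁻ IgD⁻ memory. This sacrifices roughly half of highly divided memory, so we will restrict conclusions to switched cells.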